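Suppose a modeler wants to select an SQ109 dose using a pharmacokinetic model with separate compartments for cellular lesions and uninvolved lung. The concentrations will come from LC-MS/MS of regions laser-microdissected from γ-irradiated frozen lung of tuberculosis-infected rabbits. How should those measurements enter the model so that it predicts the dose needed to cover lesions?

Write each reading as M = rC, where C is the homogenate concentration and r is the fraction that microdissection reports. Even with internal standards and careful handling, r is about 0.1 for cellular lesions and 0.4 for uninvolved lung. Therefore:

M(lesion)/M(lung) ≈ 0.25 × C(lesion)/C(lung).

The model would mistake this for poor penetration and overestimate the dose. Taking homogenates as true, estimate r = M/C separately for each tissue, using anatomically matched, unirradiated homogenates from the same rabbits. Fit the model to M/r before selecting a dose.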